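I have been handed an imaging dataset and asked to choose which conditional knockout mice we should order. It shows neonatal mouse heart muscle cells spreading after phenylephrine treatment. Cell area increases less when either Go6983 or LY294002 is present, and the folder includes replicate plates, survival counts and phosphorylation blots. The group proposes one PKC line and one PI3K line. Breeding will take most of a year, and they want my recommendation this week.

My choice depends on whether those drugs worked through their advertised kinases. Each reportedly affects L-type calcium channels, and heart muscle has plenty. We could breed two colonies because of one shared off-target. Nothing in the folder excludes this, since even the blots show only that the kinases were inhibited, without linking that to spreading.

I will recommend another round of cultures before we buy. Above all, I need structurally unrelated inhibitors of both kinases, with proof that they worked throughout. For PI3K, that means wortmannin at up to 1 µM, regular replacement and a phospho-Akt time course. Alongside, I want dose series of nifedipine and diltiazem, with and without phenylephrine. I will include PMA alone, though spreading would show only that it is sufficient.

Where the second inhibitor also prevents spreading, I can justify pursuing that kinase family. Where it silences the kinase and spreading continues, I will advise against the order. I would not switch to a channel knockout on high-dose blockers alone. I would first want channel knockdown and evidence that our original compounds reduce calcium entry.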